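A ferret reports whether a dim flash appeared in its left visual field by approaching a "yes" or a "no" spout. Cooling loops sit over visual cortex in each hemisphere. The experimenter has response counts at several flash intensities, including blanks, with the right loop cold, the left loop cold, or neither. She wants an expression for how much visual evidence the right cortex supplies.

Subtracting the two cooling conditions could count bias as blindness. At intensity x, write the log odds of "yes" as b0 + b1x. Suppose one-sided cooling tilts choices by k, while lost evidence reduces slope by s:

- Contralateral cooling gives (b0 − k) + (b1 − s)x.
- Ipsilateral cooling gives (b0 + k) + b1x.
- Bilateral cooling gives b0 + (b1 − s)x.

The unilateral difference, 2k + sx, can greatly exceed the sensory term, sx. So run all three conditions and estimate s from bilateral versus warm trials. Cancellation is an assumption with mixed support across laboratories, so first verify that the bilateral intercept returns to baseline.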